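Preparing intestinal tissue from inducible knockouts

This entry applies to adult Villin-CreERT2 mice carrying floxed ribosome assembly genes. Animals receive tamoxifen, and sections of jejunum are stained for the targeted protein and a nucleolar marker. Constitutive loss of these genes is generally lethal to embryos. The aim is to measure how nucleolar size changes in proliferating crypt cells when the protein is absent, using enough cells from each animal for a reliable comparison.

1. Run a short time course before booking the main cohort. Collect 0, 2, 4, 6 and 8 days after the last dose. Crypt cells that lose an essential protein can disappear quickly, while unrecombined stem cells repopulate the lining. After a two-week wait, the tissue may look healthy and contain few mutant cells.

2. Include tamoxifen-treated controls at every date. They provide the expected cell count and account for effects of the drug. Monitor weight daily and follow the approved humane endpoints.

3. Count crypt cells per millimeter of intestine in well-oriented sections from the same region. Counting by length captures the loss of whole crypts, which percentages conceal. Identify cells by position as well as proliferation markers, since deficient cells may stop cycling.

4. Co-stain for the targeted protein and score the negative fraction. A tissue blot cannot distinguish less protein per cell from fewer expressing cells.

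5. Multiply the count by that fraction. This gives the deficient cells available per millimeter and exposes dates with good percentages but little material.

6. Adopt the earliest date when most crypt cells are negative and counts remain near control. This choice matters most. Waiting for the last positive cells to clear may sacrifice the negative ones, and some positive cells will never clear.

7. Look for selection with TUNEL and the later samples. Crypt death followed by expanding positive patches suggests replacement by escapers. Recovered counts alone do not show that the gene is dispensable.

8. Confirm protein loss in each experimental animal, because induction varies.

These sampling dates are borrowed from limited experience in testis and need checking in gut. If crypts are already depleted of cells on day 0, sample during dosing. If numbers stay normal while staining continues to fade, extend the series.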